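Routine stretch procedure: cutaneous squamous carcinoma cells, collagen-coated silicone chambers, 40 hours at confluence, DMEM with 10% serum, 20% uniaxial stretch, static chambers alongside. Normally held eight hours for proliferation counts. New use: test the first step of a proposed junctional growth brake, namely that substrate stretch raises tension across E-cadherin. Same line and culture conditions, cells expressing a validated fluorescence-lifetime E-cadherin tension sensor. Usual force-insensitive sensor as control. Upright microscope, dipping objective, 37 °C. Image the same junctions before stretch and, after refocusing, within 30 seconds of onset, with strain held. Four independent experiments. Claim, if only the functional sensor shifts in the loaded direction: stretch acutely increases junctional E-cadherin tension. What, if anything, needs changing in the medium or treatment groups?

Your readout is donor lifetime, which lengthens when load separates the sensor's fluorophores, so the question is what else could lengthen it between your two images. Bicarbonate-buffered DMEM can drift alkaline in an open chamber, but little drift is expected over such a short interval, and pH or temperature effects should also appear in the force-insensitive sensor. Serum, riboflavin and any phenol red can add background, whose share of the photons may change as junctions move and you refocus. That too should shift the control, which undergoes the same movement in the same medium, so it would fail your criterion.

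Could the medium hide a real response? DMEM supplies about 1.8 mM calcium, enough for cadherin binding, and 40 hours at confluence gives junctions time to form. Serum may raise resting contractility, and the sensor has a limited force range, so a small or very brief increase could be missed. That would limit what you could conclude from no shift, but it would not weaken a positive result.

Growth factors and nutrient depletion matter for your eight-hour proliferation counts. Here, each junction is its own baseline, and 30 seconds is too short for changes in growth or protein expression. Rapid myosin activation could contribute alongside passive pulling, but either would be stretch increasing E-cadherin tension. You would need inhibitor groups only to separate those routes or to connect tension to the growth brake, and your claim does neither.

Nothing needs changing in the medium or treatment groups. Run the four experiments as planned, and if only the functional sensor shifts in the loaded direction, your claim is supported as worded.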